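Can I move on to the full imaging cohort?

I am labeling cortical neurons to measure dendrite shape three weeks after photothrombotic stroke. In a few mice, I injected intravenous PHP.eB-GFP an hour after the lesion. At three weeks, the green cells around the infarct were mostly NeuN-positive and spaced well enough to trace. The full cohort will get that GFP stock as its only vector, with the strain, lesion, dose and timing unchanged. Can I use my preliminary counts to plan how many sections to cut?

Top answer: Yes, you can. GFP counts become unreliable when they are used to predict a vector with different cargo, such as a therapeutic transcription factor, or when they are carried from healthy brains to injured ones. Either change can alter which cells express, despite an identical capsid and promoter.

Your GFP vector is itself the final construct, and you tested it in the intended lesion at the intended endpoint. Divide the number of neurons you need per mouse by the traceable neurons per section, add your usual margin for damaged sections, and start the cohort.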